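Aligning DNA reads to a reference genome is meant to reveal where a plant differs from it. But reads from regions that the reference lacks get placed, confidently, on similar repeats, producing false variants. Extra sequencing can make matters worse. Whenever misplaced evidence is taken on trust, collecting more can create more false findings.

**Exercise**

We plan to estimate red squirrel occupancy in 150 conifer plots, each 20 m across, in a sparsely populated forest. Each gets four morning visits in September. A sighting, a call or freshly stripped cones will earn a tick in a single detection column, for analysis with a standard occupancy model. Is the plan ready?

**Solution**

Every tick is trusted to belong to that place and season, so stray evidence becomes presence. An outside call assigned to an empty plot resembles the misplaced read, and old cones judged fresh are misplaced in time. Occupancy may therefore come out too high, and the form needs changing first.

Give each sign a column, and grade every observation. A squirrel plainly seen inside the boundary is unambiguous. Glimpses, cones alone and calls are ambiguous, even though a call comes from a living animal. Estimate true and false detection probabilities for each sign, with false detection set to zero for unambiguous records, which anchor the fit. To see whether the problem matters for squirrels, compare occupancy with a fit that forbids false detections.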